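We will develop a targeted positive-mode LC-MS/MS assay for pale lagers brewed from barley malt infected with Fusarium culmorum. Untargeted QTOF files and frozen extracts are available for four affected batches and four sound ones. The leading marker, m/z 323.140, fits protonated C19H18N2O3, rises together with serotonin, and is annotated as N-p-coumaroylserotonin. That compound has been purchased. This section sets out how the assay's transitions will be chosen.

Transitions will come from the beer's own product spectrum. In such beer, this feature can give cinnamoyl at m/z 131.049, whereas coumaroylserotonin gives coumaroyl at 147.044. The extra oxygen then lies on the amine half, with no change in precursor mass. Neither serotonin correlation nor general spectral resemblance excludes this, and tuning on the purchased compound could miss the marker altogether.

We will first locate the acyl ion and subtract it from 323.139. A loss of 192.090 indicates oxygenated serotonin or an isomer, 176.095 indicates serotonin, and 160.100 indicates tryptamine. Evidence for the cinnamoyl assignment is narrow, so our spectra will decide.

If cinnamoyl is present, we will monitor 323.1 → 131.05, test 103.05 and 77.04 as qualifiers, and optimize collision energies on affected lager extract. We will retain 323.1 → 147.04 and spike in the standard. A separate peak with a different acyl ion will exclude coumaroylserotonin.

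Accepted transitions must coelute with the untargeted feature and be elevated over the sound batches. Pending a matching standard, we will report relative responses for a putative oxygenated cinnamoyl-serotonin derivative.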